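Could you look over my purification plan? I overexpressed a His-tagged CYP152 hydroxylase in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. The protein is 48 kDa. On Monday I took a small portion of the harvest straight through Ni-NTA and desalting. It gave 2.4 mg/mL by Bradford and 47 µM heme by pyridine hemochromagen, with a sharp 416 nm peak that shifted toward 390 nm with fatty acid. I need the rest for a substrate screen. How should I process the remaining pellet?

Only P450 molecules that contain heme can catalyze the reaction, and strongly overexpressed CYP152 enzymes can emerge about half empty even from a supplemented culture. When that happens, incubating the clarified lysate overnight with hemin is worth the extra day. The deciding number is therefore moles of heme per mole of enzyme.

Your pilot supplies it. At 48 kDa, 2.4 mg/mL is 50 µM protein, so 47 µM heme means 94% occupancy. The sharp Soret peak and its response to fatty acid support binding in the active site. Your harvest has almost no empty enzyme left to fill, so purify it directly.

1. Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and centrifuge.
2. Precipitate nucleic acids with 0.1% (v/v) polyethylenimine and centrifuge again.
3. Load the supernatant onto Ni-NTA, wash with 50 mM imidazole, and elute with 250 mM.
4. Desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5.

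Measure heme and protein in the final pool as usual, and start your screen.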